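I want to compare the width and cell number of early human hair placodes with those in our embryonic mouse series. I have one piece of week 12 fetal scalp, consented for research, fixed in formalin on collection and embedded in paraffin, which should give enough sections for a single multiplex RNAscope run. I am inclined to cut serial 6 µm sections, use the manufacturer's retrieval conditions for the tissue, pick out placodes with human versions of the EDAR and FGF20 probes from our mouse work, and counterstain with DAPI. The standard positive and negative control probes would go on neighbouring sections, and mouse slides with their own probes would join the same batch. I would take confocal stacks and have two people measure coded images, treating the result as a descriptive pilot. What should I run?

With only one run, I need placodes to be in the block, their RNA to have survived, and my probes to mark the same structure they mark in mouse. Week 12 scalp should be around the start of follicle formation, so the age is reasonable, though I may find few placodes or some that are already germs. Prompt fixation favours good RNA, and the control probes will expose degradation or background. Standard retrieval could be a little harsh on fetal skin, but I do not think that justifies spending scarce sections on optimisation. Serial sections let me find each placode's centre and avoid measuring grazing cuts.

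I am less sure about the markers. Human probe sequences ensure that I detect the human transcripts, but say nothing about where or when those are expressed. EDAR is needed for human hair development, so I expect signal, yet it could extend across the basal layer without a crisp edge. FGF20 would then be defining the placode alone, and I am carrying its strength and timing over from mouse. It may well work, but if it is faint or absent, every control could pass while I have no usable outline. Even a clear domain might cover a different fraction of the placode in each species, which I would misread as a size difference. Two blinded readers would share that error.

I will run the planned batch with SHH added in a spare channel for both species, as a further way to locate placodes that is likely to be focal, accepting that it may miss the very earliest. Both readers will take width and cell number from the DAPI-defined patch of crowded, elongated basal nuclei in the central section, using one written boundary rule for both species and only structures that have not begun downgrowth. The pilot then remains measurable even if FGF20 shows nothing.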